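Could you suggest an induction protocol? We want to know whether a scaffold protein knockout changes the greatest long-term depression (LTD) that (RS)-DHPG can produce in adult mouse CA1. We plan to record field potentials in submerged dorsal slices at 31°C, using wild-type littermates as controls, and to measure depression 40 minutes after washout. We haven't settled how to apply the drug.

Genetic background is the usual concern with knockouts, but your littermate controls largely cover it.

I would think harder about the word "greatest", because you need a dose beyond which the response stops growing. Conventional doses can fall short of that even when they saturate a receptor assay, since different readouts can have different curves. Below the plateau, a change in sensitivity looks just like a change in capacity.

For DHPG the convention is 100 µM. In adult rat CA1, for unknown reasons, that gives only about half the maximum. The EC50 is near 120 µM dorsally and 70 µM ventrally, and the largest dorsal LTD takes about 1 mM. I can only suspect the same of mice, but if it holds, a merely less sensitive knockout would appear to have lost capacity.

So build a curve for each genotype. Give separate slices ten minutes of vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM, dissolving the high doses freshly in saline and checking the pH. Confirm at the top doses that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression. Compare fitted maxima and EC50 values separately, and claim a maximum only if 1 and 3 mM agree.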